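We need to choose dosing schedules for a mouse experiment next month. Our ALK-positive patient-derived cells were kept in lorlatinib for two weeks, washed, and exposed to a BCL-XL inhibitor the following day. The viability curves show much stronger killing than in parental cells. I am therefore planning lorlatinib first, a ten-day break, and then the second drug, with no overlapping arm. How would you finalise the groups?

Keep an overlapping arm for now. Your schedule assumes that killing occurs with ALK active, yet ALK may still have been suppressed one day after washing. Whether lorlatinib does this in your cells needs checking. Follow phospho-ALK relative to total ALK for about two weeks, using parental and on-drug references. Immediately upon recovery, retest lorlatinib tolerance and give the BCL-XL inhibitor alone and with lorlatinib. Retained killing alone supports trying sequential dosing, while killing only together favours overlap. If tolerance and sensitivity both vanish, the mechanism is unsettled and the break remains unjustified.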